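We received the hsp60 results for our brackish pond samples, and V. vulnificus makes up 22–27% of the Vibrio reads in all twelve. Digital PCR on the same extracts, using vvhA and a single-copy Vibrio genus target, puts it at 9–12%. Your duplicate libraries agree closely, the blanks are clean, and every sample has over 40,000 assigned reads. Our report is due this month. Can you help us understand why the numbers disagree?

The likeliest cause is that Vibrio-targeted hsp60 sequencing tends to overrepresent V. vulnificus, and a roughly twofold excess fits at your abundance. It carries hsp60 on both chromosomes, whereas your digital PCR targets are single-copy, and the primers may also favour it or miss other Vibrio. Duplicates share that bias, and extra reads cannot remove it. I'd report the digital PCR's 9–12% as your abundance estimate and label the hsp60 figures as shares of reads that probably overstate it. Don't simply halve them, because the bias can vary with primers, strains and the other species present.

Two less likely possibilities are that our analysis misassigned relatives or dropped other Vibrio reads, or that your genus assay also counts relatives such as Photobacterium, lowering its percentage.

Ask us first to recheck the vulnificus variants and unassigned reads, which needs no bench work. Meanwhile, check your genus assay's specificity and run both assays on pure V. vulnificus DNA, expecting a 1:1 ratio. If those pass, extracting and sequencing a mix of counted cells of your ponds' main species would confirm bias, but your report needn't wait for it.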